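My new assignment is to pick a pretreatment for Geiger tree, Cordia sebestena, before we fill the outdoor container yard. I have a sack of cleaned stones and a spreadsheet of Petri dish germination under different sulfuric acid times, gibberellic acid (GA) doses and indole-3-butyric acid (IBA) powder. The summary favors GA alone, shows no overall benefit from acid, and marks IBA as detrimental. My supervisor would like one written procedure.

What matters most is that I test the full combination in our containers before discarding any part of it. With stony seed, GA alone can win in dishes and barely help in soil, where an apparent loser may do several times better. Perhaps watering leaches GA before it enters unscarified stone, and perhaps IBA powder encourages mold only when constantly wet. Neither idea has been tested.

1. I will use the spreadsheet to choose doses and inspect every combination. Acid could help with IBA and hurt without it, averaging to nothing.
2. I will prepare six groups of about 70 stones, enough to reveal large differences: untreated, acid, GA, IBA, acid plus GA, and all three. Comparing the last two will tell me whether IBA contributes.
3. I will scarify first, since acid would degrade the hormones, working in the hood with face and skin protection. Then I will neutralize, wash and dry the stones.
4. I will soak them in GA, drain and dry them, and apply IBA last so that it stays on.
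5. I will sow in our regular containers and soil, randomize their positions, and water them like any crop.
6. I will count for at least two months, because emergence outdoors can take about three times as long as germination in dishes.
7. I will fit a binomial model to live seedlings per stone sown, adding a treatment-by-setting interaction when I include the dish data. The container ranking decides the procedure. If nothing comes up, I will test viability before judging treatments.

If we must sow sooner, I will favor evidence from soil and keep small comparison groups. The recipe for Cordia boissieri is 95% sulfuric acid for 120 minutes, 100 mg/L GA for 24 hours, and 3% IBA powder. It rests on one species at one site, so I must calibrate our own acid time, and our species may prove to need fewer steps.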